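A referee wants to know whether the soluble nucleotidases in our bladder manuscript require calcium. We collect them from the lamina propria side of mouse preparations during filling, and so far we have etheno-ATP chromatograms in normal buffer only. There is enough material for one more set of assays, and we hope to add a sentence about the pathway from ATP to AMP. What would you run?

Most people would add EGTA and repeat the ATP assay, but AMP can keep appearing even when ADP hydrolysis has stopped. With magnesium present, calcium chelation can speed this mixture's first step and block its second, raising ADP. Run 2 µM etheno-ATP and 2 µM etheno-ADP as independent time courses, using identically washed enzymes. Hold magnesium at 1.2 mM and compare 1.8 mM calcium with calcium-free 5 mM EGTA. The literature is inconsistent, so verify each direction yourself and give the referee one answer per step.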